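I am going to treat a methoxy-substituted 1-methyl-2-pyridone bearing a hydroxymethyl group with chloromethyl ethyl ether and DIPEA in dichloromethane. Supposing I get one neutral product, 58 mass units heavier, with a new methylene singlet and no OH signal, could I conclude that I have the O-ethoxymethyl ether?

Assigning an attachment site from mass and a singlet is risky wherever two sites compete, since familiar preferences can reverse with an unusual electrophile. With this reagent, probably through its oxocarbenium character, methoxy NH-pyridones can react mainly on nitrogen in dichloromethane, and entirely there with silver carbonate. They call for DIPEA in DMF, because the N-isomer can fail in LDA additions to ketones despite a normal anion colour.

That competition, however, requires a nitrogen with a proton to replace. Yours already carries a methyl group, so it cannot give a neutral N-ethoxymethyl isomer, and the alcohol is the only available site. Those results would establish your ether. Run it in dichloromethane as planned and carry the product forward.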